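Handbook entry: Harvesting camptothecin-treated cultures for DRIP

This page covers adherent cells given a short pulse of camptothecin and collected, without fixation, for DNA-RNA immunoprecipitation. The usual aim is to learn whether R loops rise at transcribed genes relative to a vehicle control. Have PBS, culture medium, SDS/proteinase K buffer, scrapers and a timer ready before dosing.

1. Remove the drug and rinse with warm PBS. Do not lyse yet: SDS converts trapped Top1 complexes into permanent nicks, which seem to let nearby R loops unwind and so mask induction.
2. Incubate in drug-free medium for 15 minutes at 37°C, because Top1 needs time to reseal DNA.
3. Aspirate and scrape into room-temperature lysis buffer. Time all dishes equally, since hybrids can change during recovery.
4. In each new cell line, compare against immediate lysis, because this interval is provisional. Expect recovery to reveal larger gains over vehicle.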